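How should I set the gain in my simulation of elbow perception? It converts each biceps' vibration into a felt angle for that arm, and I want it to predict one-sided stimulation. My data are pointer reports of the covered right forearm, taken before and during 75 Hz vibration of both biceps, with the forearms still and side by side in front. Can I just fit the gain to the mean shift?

Your gain would probably come out about a fifth too low. Reports about the right arm also reflect input from the left when the forearms are parallel, and vibrating both takes around 2–3° off the extension illusion. Your present data cannot separate the two contributions.

Collect right-only and two-sided trials, both in your current posture and with the left forearm turned out 90° at equal elevation. Randomise at least three repeats of each, precede them with the same flexor contraction, and let baselines recover in between. Score each illusion as the initial angle above horizontal minus the angle during vibration.

For each posture, you can then fit illusion = G − C × L, where L is 1 with left vibration and 0 without. G is the one-sided response you need. C is the other arm's influence, which should fall close to zero in the outward posture.

Estimate C yourself, because the typical size has only narrow support. Avoid extrapolating to intermediate postures too, as it is unknown how closely the arms must align.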